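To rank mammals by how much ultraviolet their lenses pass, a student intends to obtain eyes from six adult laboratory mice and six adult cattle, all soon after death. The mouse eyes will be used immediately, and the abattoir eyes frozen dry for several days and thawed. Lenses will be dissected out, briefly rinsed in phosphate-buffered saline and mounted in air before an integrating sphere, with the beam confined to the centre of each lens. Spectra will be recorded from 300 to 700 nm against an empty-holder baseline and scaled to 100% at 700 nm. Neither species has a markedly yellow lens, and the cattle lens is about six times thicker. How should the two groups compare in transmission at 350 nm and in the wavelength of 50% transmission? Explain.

Transmission spectroscopy works most simply on clear, flat samples of equal thickness. Lenses are curved and differ in size, but a central beam and an integrating sphere largely accommodate refraction, while scaling at 700 nm removes roughly wavelength-independent losses. Thickness remains, appropriately, because the question concerns what each whole lens passes.

The absence of yellow colour shows only that little visible blue light is absorbed. Lens proteins absorb strongly near 300 nm, and their absorption tail, minor chromophores and scattering all attenuate longer ultraviolet wavelengths. These losses compound with distance. As a rough illustration, if a mouse lens passes 80% at 350 nm, six times the path through similar material passes about 26%. Additional chromophores in the older cattle lenses would lower this further.

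The comparison also assumes that freezing preserves clarity. Thawing can add scatter, which scaling would not fully correct, and only the cattle eyes are frozen. However, a few days of freezing leaves the proteins and chromophores largely unchanged, and the sphere collects much of the forward scatter. Creating a severalfold difference would probably require evident clouding. In clear, fully thawed lenses, any artefact should be small beside the thickness effect.

The mouse lenses should therefore transmit much more at 350 nm, roughly 70–85% against about a quarter or less for cattle. Their 50% wavelength should also be shorter, roughly 315–335 nm against 370–390 nm. Mice will rank as more ultraviolet-transparent, largely because of their shorter optical path, even though neither lens looks yellow.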